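A solid with enough weak binding sites can capture as much as the sites we put there deliberately. I met this while reading about attaching enzymes to lignin. Nearly all the protein binds even when the attachment groups have been chemically destroyed, probably to the greasy backbone, where it seems to lose activity. Good uptake therefore says little about what did the taking.

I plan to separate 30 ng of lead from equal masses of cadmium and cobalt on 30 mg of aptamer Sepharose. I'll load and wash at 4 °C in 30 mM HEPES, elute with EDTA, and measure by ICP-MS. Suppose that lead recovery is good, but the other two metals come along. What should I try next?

My chosen sites are also surrounded by material that I've treated as idle, and its many feeble contacts could catch a dilute solute. The aptamer's pocket corresponds to the attachment groups, and the DNA backbone and support to bare lignin. Recovery would overstate recognition, while the contamination might make me discard a good aptamer.

Lignin is improved by changing its surface, but here I should change the liquid. In dilute buffer, DNA sorbents hold divalent metals regardless of sequence, so the medium must suppress that binding. I'll condition, load and wash cold in 5 mM MgCl₂ at pH 6.0, using a 5 mL wash, with a poly-T cartridge alongside. Most cadmium and cobalt should wash away, leaving about 80% of the lead in the aptamer eluate and 10% in the control's.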